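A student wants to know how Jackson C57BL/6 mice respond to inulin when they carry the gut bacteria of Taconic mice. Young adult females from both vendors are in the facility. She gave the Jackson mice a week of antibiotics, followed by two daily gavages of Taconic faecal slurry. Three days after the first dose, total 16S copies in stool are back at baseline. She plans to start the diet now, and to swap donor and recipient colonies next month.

**1. What would she get wrong by declaring success today?**

She would attribute the diet response to a community that is probably incomplete. Gavaged mice need about a week to resemble donors. Total load rebounds about four days after antibiotics even without a transfer, so it cannot confirm engraftment. She should sequence stool alongside both untreated colonies and antibiotics-only controls, looking for nearly as many donor-specific variants as donors carry, and few native ones.

**2. How could she start on day three next time?**

After antibiotics and one day of plain water, she should house each recipient continuously with one untreated, age-matched Taconic female in a fresh cage. Stool becomes donor-like in about a day. She should check composition on days one and three, then weekly. Donors that stay will also eat the inulin, so all groups need the same arrangement.

**3. Can she simply reverse the colonies?**

No. Gavage can work one way and fail the other despite antibiotics, and co-housing is not known to fix that. She should pilot the reverse transfer, following donor and native variants for four weeks.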